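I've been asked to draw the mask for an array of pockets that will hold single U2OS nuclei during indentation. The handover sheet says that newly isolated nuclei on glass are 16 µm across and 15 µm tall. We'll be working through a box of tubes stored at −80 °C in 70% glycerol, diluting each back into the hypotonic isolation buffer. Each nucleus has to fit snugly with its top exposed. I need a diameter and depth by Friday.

Which nuclei will sit in these pockets? They'll be thawed ones, and restoring their buffer needn't restore their size. My provisional width is 16 × 0.74, or about 12 µm, and my height is 15 × 0.67, or about 10 µm, before clearance. A depth chosen for fresh nuclei could bury them.

Those multipliers aren't well established, so I'll split a prep and measure both dimensions on at least 20 nuclei each, fresh and thawed, using our surface, buffer and usual waiting time. The thawed range will decide the mask.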